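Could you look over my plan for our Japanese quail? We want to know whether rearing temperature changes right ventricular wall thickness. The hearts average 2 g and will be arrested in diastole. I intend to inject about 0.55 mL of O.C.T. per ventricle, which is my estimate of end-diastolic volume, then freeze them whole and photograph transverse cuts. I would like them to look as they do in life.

Inject about 0.18 mL instead. Your target is roughly three times too large, and even a single stroke volume can burst the right wall as it freezes, probably because the medium swells against rigid tissue.

Calculate each stroke volume in millilitres as 0.175 × M^1.05, using heart mass in grams, and put half into each ventricle. Draw back any surplus before freezing. This rule has had limited testing, so section spare quail hearts first and use less if you find splits. Keep one fraction across temperatures, and report comparative thicknesses, which may differ from living values.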